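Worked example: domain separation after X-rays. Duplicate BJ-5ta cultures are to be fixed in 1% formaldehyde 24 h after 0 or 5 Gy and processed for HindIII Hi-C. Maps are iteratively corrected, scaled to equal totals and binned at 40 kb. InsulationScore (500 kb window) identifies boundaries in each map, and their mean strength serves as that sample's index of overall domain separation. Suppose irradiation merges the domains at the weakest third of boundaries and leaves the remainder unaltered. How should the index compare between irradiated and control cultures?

Let's follow a weak boundary from the nucleus to your index. When its two domains merge, contacts across it increase. Formaldehyde captures those contacts, HindIII digestion and ligation turn them into read pairs, and binning places them in the map. Iterative correction evens out coverage and scaling equalises totals, but neither restores the missing dip in insulation. So far, the loss is faithfully recorded.

The next step is where it gets left behind. Boundaries are called separately in each map, so a merged site is no longer called. It drops out of the irradiated average instead of contributing a value near zero. The control mean includes weak, middling and strong boundaries, while the irradiated mean includes only the last two groups. For illustration, equal groups with strengths of 0.2, 0.5 and 0.8 average 0.50 in the control and 0.65 after irradiation. That is a 30% rise although nothing became stronger. Scoring all the original sites would give about 0.43.

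Could the scoring itself offset this? Extra contacts in merged domains can shift the chromosome-wide mean used to normalise insulation, but strength is a local difference in log scores, so a shared offset largely cancels. The 500 kb window may also slightly alter scores at surviving boundaries near a merger. Cancelling the rise would require the survivors to lose nearly a quarter of their strength in my example, which is implausible when they are physically unaltered.

The index should therefore be higher in the irradiated cultures, even though overall domain separation has decreased. Its exact rise depends on the spread of boundary strengths. To measure what you intend, score both conditions at one fixed set of positions, such as the union of their calls, retaining sites that have flattened. Report boundary counts too. You should then see about a third fewer called boundaries and a lower fixed-set mean.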